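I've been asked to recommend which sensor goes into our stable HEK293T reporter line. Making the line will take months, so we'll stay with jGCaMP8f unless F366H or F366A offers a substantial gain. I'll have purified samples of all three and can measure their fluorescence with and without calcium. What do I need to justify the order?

Normally I'd compare ranges in magnesium-free buffer, but that could make a worthwhile switch look trivial. Cells contain magnesium, and 2 mM brightens calcium-free jGCaMP8f enough to erase roughly three quarters of its range. Both F366 mutants lose much less. I'll therefore shortlist on saturated divided by calcium-free fluorescence, with 2 mM MgCl₂ present and protein concentration and pH matched. Purified ranges don't carry over to every cell type, so I'll transiently express the finalists, parent and GCaMP6f in our HEK293T cells. The best performer there goes into the line.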